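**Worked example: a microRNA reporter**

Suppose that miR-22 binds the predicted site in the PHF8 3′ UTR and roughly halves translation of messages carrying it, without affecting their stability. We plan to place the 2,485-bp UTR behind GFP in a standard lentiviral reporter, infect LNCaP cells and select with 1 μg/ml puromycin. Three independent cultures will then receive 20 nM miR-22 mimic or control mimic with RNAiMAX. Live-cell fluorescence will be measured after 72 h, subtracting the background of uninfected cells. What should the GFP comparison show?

Because GFP is translated from a message carrying the UTR, halving translation should eventually halve the fluorescence per cell. Unchanged message stability does not hide the effect, since the readout is protein.

The main concern is GFP made before transfection. Ordinary GFP has a half-life of roughly a day, and LNCaP cells divide about every two days, giving a combined half-time near 16 hours. Allowing around 12 hours for the mimic to arrive and load leaves almost four half-times. Only about a tenth of the original excess would remain, putting fluorescence near 55% of control. GFP would need to persist for several days in barely dividing cells to obscure the response, and a 20 nM mimic usually remains active over this period.

A second concern is the long UTR inside a lentiviral genome. If it includes its own polyadenylation signal, some vector transcripts could end early and lower the titre. However, 2,485 bp fits comfortably in a standard vector, puromycin selects the cells that were successfully infected, and both treatments use the same reporter population. This would mainly affect the ease of making the line. It would change the comparison only if most expressed reporters lost the site, which nothing here suggests.

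Incomplete transfection or prior repression by endogenous miR-22 could also narrow the difference. RNAiMAX generally delivers small RNAs well to these cells, and this dose should substantially exceed the endogenous supply, so a modest reduction in effect is more plausible than its loss.

The miR-22 cultures should show clearly lower background-subtracted GFP, at roughly 55–65% of the control-mimic value. Fluorescence should be expressed per cell, so that any difference in growth is not counted as repression.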